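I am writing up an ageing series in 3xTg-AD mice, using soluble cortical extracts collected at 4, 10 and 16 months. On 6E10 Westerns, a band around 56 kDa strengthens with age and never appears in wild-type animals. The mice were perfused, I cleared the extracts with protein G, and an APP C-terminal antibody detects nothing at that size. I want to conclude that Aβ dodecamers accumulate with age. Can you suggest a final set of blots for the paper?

Written up now, your paper could present a tau-related signal as rising Aβ dodecamer, overstating that species by as much as the whole band. 3xTg-AD mice make mutant human tau, and brain from mice with mutant human tau but no human APP can show a 6E10 band at roughly 55 kDa. If the antibody is binding tau, the band would survive perfusion and protein G, stay invisible to the C-terminal antibody and be missing from wild-type. It could also grow with age, because tau accumulates too. Directly conjugating 6E10 would not settle the matter either.

First, and above all, obtain cortex from a tau-only transgenic. JNPL3 and rTg4510 both share your P301L mutation. Match the ages and extraction, and match isoform and expression as closely as you can.

Second, run those extracts on the same 6E10 blot as your series, together with an APP transgenic lacking human tau, a background-matched wild-type and synthetic Aβ.

Third, prepare two replicate membranes with all the lysates. Give one only secondary antibody, to reveal residual IgG heavy chain near 50 kDa. Stain the other for total human tau. A negative control lane means little if it contains less tau than your 16-month samples.

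Fourth, inspect the tau-only lanes. Signal there is not human Aβ, and it suggests cross-reaction if it depends on 6E10, lines up with tau and is absent from wild-type. In that case, withhold your band from the Aβ measurements. Subtraction will not rescue it, because the lines express different amounts of tau.

Finally, see whether tau immunodepletion removes the band relative to mock depletion, and whether Aβ40 or Aβ42 end-specific antibodies recover it. Any APP-dependent bands must still be distinguished from fragments such as C99, near 12 kDa.

This concern rests on an incidental observation in PS19 hippocampus, with tau unconfirmed as the cause. Your cortical band may yet be Aβ.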